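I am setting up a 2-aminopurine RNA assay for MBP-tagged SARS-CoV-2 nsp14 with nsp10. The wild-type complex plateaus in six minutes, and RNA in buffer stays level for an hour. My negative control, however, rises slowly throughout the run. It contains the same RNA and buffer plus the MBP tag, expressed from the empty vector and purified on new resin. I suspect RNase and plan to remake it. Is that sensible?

Yes, treat this as contamination and remake the control. A rising control needs more thought when it contains an active-site point mutant, such as nsp14 D90A/E92A, together with nsp10. Findings on that mutant's residual activity are mixed, so anyone using it should test each subunit alone and then the pair. Your control comes from an empty vector and has no nuclease domain that could retain activity. The level buffer trace also points to something arriving with the protein stock.

Prepare fresh MBP using RNase-free buffers and clean equipment. Wash the affinity resin thoroughly and add an ion-exchange or size-exclusion step. Then read the old and new stocks at equal concentrations for the full hour, beside RNA without protein. A clean stock should follow that blank, and a gel can confirm that the RNA remains intact.

If your nsp14 and nsp10 went through the same original procedure, give them the extra cleanup too. Once the control is flat, go ahead with your wild-type rate measurements.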